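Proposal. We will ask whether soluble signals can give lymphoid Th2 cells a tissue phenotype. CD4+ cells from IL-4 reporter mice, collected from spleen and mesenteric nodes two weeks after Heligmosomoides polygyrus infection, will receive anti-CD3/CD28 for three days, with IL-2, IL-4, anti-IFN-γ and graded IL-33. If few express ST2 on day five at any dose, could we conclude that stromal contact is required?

Review. Every arm reapplies an activating stimulus that the cells have already received in vivo. If a shared ingredient opposes the next developmental step, a whole dose series can fail without showing that anything is missing.

Anti-CD3/CD28 is such an ingredient for these cells. Through an unknown mechanism, it reduces ST2+ frequency and number even when IL-33 is supplied. You would be crediting the stroma with a requirement created by your culture.

These cells become ST2+ and tissue-resident-like in IL-2 plus IL-33 alone. Please run the five-day titration in uncoated wells with 100 U/mL IL-2, including zero and 25 ng/mL IL-33. Remove IL-4 and anti-IFN-γ. If you extend the screen to TSLP, combine it with IL-25, without which it adds no yield. Retain anti-CD3/CD28 only as a comparator, and report GATA3+ST2+FOXP3− counts alongside percentages.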